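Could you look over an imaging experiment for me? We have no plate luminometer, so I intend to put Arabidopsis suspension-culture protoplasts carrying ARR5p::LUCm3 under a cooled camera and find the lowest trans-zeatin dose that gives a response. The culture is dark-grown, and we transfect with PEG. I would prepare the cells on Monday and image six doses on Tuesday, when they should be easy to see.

Book the camera for Monday. By Tuesday this reporter will be brighter, but most of its response over background will be gone, so effective doses could look inactive. A camera cannot restore that contrast.

Transfect in the morning at about 25°C, wash, and give the cells 6 hours of rest. Use at least two independent transfections to supply four wells per dose and four mock wells. Because the reporter is weak by itself, include a positive control with a type-B response regulator, matching total DNA with empty vector.

At 6 hours, add D-luciferin to 200 µM and image for an hour to confirm that the wells start alike. Then add your doses, including 1 µM, and keep imaging for up to 10 hours. Deal with faint wells through longer exposures or binning, held constant throughout.

Integrate each well's signal after dosing, and calculate both treated divided by mock and treated minus mock. Report the lowest dose that stands clear of replicate noise in this same-day run.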